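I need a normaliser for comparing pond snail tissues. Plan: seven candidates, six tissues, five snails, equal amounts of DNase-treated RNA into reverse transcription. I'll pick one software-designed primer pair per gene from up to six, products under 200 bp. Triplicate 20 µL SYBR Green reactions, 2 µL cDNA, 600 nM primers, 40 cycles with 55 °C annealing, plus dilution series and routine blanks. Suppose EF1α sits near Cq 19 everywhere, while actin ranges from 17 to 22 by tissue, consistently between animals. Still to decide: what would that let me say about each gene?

I'll start with the size of the difference. Five cycles is about 32-fold at perfect efficiency, or roughly 25-fold at 90%. With equal RNA going in and the same tissue pattern in each snail, that is far beyond ordinary pipetting variation.

I do wonder whether SYBR Green could be reporting primer dimers or an unintended product, since a constant artefact could make EF1α look steady. But it would have to supply much of the fluorescence by cycle 19. Dimers usually emerge beyond about cycle 30, roughly a thousandfold or more below that signal, and they would show up in the blanks and flatten the dilution series. Even actin at 22 is comfortably early. With clean blanks, proportional dilutions and a single melt peak, I would dismiss this.

Could some tissues inhibit reverse transcription or PCR, perhaps through mucus or pigment? A general effect large enough to move actin five cycles should move EF1α too. For EF1α to stay flat, its true abundance would have to offset the inhibition in every tissue, which is an unlikely coincidence. Real variation in actin is much easier to believe, because snail tissues differ greatly in their muscle and cytoskeletal content.

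So I would say that EF1α is stably expressed relative to total RNA across these six tissues and is a suitable normaliser for comparing them under the conditions sampled. That does not establish equal copies per cell or stability under a new treatment. I would say that actin is reproducibly tissue-dependent, spanning roughly 30-fold and highest where its Cq is 17. It is unsuitable across tissues because it would introduce errors of up to that size, although it may serve within one tissue. I would use EF1α, ideally paired with the next most stable of the other candidates.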